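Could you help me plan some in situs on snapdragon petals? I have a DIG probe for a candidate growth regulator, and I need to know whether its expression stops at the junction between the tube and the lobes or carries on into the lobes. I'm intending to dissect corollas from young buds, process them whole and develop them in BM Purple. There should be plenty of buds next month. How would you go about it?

Your answer hangs on where the signal stops, so spend the first buds testing that edge. In *Callitriche japonica* leaf primordia, SPCH looks strictly basal by colour, yet fluorescence shows it in apical cells as well. That need not happen in snapdragon, but if it did, you could wrongly call the lobes negative.

Sort corollas by length and keep one size class, so that stage doesn't confuse the comparison. Prepare and hybridize them together using the whole-mount fluorescence protocol. At detection, make three groups, each accompanied by sense-probe corollas.

Give two groups BM Purple, one for your normal time and one for longer. For the third, start with the full combination that works in *Callitriche*: mouse anti-DIG, goat anti-mouse, Alexa Fluor 488 tyramide, two days in 1% Calcofluor White in ClearSee, and confocal imaging. Look for clustered, grainy dots that sense corollas lack, and describe empty areas as "not detected".

Stay with normal staining if the three agree. Lengthen it if that recovers the same extra cells and leaves the control blank. If lobe cells show up only by fluorescence, use fluorescence for the remaining buds.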